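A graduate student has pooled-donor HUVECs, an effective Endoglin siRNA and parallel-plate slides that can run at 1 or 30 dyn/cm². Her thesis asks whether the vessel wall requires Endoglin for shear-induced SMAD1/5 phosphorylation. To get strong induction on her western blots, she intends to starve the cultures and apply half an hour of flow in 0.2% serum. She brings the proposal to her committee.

**1. She should make unstarved cells in 20% serum her main condition and sample both early and late. Why?**

Serum supplies the BMP9 and BMP10 that Endoglin helps capture. Multiplying serum fraction by 0.5–15 ng/mL gives 1–30 pg/mL BMP9 in her proposed medium, against 100–3,000 pg/mL in 20% serum. Since ALK1 is half-maximally active near 50 pg/mL, her proposal creates a scarcity that exaggerates Endoglin's importance. It also omits flow-adapted cells.

**2. What should she do at the bench?**

- Grow control and knockdown cells to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Test whether extra BMP9 still increases the signal with this lot.
- Keep that medium on all main slides, including static ones.
- Apply 1 or 30 dyn/cm². Precede long high-shear runs with an hour at 2.5, then 30 minutes each at 5, 10 and 20 dyn/cm².
- Lyse separate slides at 30 minutes and 24 hours. Blot for pSMAD1/5, and corroborate with ID3 and EDN1 transcripts.
- Deprive extra slides of serum and supplement for four hours, then shear them for 30 minutes in 0.2% serum. Include BMP9 add-back, since serum changes many things.
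- Run parallel 24-hour slides in medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc to trap BMP9/10.

**3. How should she interpret the outcome?**

She should first confirm that 24-hour high-shear controls are aligned, with more KLF2 and less pSMAD1/5 than low-shear controls. In brief starved runs, high shear should instead give more pSMAD1/5.

She then compares knockdown with control within each condition. She can expect a blunted response in low serum, no detectable early difference in 20%, and a late excess at both shears that ALK1-Fc should abolish. Only a deficit in rich medium supports a physiological requirement. The evidence behind these expectations is modest and covers neither intact vessels nor prolonged low-serum flow.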